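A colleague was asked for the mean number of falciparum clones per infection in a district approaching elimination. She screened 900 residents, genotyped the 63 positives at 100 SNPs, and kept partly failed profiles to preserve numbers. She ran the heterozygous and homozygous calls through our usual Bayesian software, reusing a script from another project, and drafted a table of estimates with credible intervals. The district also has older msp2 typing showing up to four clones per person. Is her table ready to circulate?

It needs another pass. Her script runs THE REAL McCOIL's categorical method with maxCOI at 20, and that allowance can do harm here. At low transmission, single-clone samples without one heterozygous call can receive estimates in the teens. This is occasional, but it inflates the mean, and the credible intervals can miss the truth. Poorly fitted allele frequencies or poor convergence may be responsible; the cause is unsettled.

The most important correction is to set maxCOI to 4, provided the msp2 typing is credible, and to bring the starting value, M0, within that range. If other districts are added, she should apply the same rule to their own local evidence.

Her sample size is 63, since uninfected residents supply no genotypes. She should confirm that each locus retains the default minimum of 20 samples after failed calls.

Next she should tabulate each sample's fractions of missing, heterozygous and homozygous minor-allele calls. Profiles missing roughly two fifths of their calls, or with more minor than major calls, deserve particular attention. Any high estimate with few heterozygous calls is suspect.

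For each estimate m, she should then average 1 − p^m − (1 − p)^m across that sample's called loci, with p the allele frequency. This gives the heterozygosity expected from unrelated clones, to compare with what she observed.

Finally, she should rerun with several caps and starting values and compare individuals, including those called single-clone. A homozygous sample that jumps is an artifact. Samples at the cap whose heterozygosity supports more clones are a reason to raise it.

The benefit of tight caps comes from simulations using the true maximum, which she cannot know. Too low a cap hides complex infections, so if the msp2 records are doubtful she should report several caps. Nor should she carry this setting to a high-transmission site, where varcoding is worth considering, though it tends to undercount.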